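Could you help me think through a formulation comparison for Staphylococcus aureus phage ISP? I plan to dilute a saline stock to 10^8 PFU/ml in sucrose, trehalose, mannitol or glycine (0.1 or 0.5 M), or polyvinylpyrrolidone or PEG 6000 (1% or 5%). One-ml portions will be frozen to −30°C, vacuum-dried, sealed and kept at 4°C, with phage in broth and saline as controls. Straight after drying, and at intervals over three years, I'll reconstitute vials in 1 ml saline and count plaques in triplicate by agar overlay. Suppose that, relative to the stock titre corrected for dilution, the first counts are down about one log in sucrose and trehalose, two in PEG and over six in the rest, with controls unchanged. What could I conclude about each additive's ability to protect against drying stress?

The obvious reading is that sucrose and trehalose protect well, PEG less well, and the others hardly at all. But your first count comes after mixing, freezing, drying and rehydration, and losses at any of those steps look identical. An additive that inactivates or aggregates ISP in solution could give a six-log drop before drying begins. Mannitol and glycine may well fail because they crystallise, but polyvinylpyrrolidone normally forms a glass, so its failure would make me suspect direct harm. Broth and saline controls cannot reveal this because they contain no additive.

Titre each formulation just before freezing, keep a liquid portion for the length of the run, and include a frozen and thawed portion. If your controls stay liquid, also dry phage without additive as a baseline for protection.

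As planned, you can conclude that sucrose and trehalose give the best recovery through the whole process, about 10% against 1% for PEG. You cannot attribute the larger losses to poor protection against drying without those extra counts.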